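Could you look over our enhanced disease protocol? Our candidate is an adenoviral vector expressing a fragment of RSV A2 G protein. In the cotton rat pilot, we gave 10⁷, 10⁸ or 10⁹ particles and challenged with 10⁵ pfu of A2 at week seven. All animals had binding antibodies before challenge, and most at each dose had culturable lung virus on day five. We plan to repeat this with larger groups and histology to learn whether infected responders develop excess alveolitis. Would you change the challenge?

I would keep it. A matched challenge becomes a problem with potent vaccines such as Ad26 prefusion F, where almost any animal that seroconverts has protected lungs. Those vaccines need marginal doses together with a subgroup B challenge to leave enough infected responders. Your pilot already has antibodies and live lung virus in the same animals at every dose, so your design supplies what you need.

Run the three doses again, give 10⁵ pfu of A2 at week seven, and take lungs five days later for plaque assay and blinded histology. Set each group's size by dividing the number of infected responders you need by their fraction in your pilot, then add a margin for losses.

Include formalin-inactivated vaccine, mock vaccination and prior infection as controls. Confirm that the formalin-inactivated group has significantly more alveolitis than the other two, and compare your infected responders with all three. Report any protected or seronegative animals separately so that they do not dilute a signal. A clean result would support development, although it cannot exclude risk in infants.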